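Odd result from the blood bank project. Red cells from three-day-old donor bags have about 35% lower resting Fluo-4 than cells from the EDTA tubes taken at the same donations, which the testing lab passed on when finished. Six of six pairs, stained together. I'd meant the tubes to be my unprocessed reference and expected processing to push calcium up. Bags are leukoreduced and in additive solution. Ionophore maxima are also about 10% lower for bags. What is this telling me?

My best bet is that your tubes have gone up, rather than your bags down. The bag cells have been kept cold in a solution designed to preserve ATP, while the tubes had no added glucose and probably spent hours or days at room temperature in the testing lab. Such cells become leaky to calcium and, once depleted, pump it out poorly. EDTA hides that while they are in the tube, but they gain calcium once returned to a calcium-containing staining buffer. So the tubes aren't an unprocessed reference, and this comparison can't yet tell you what processing does.

The 10% lower maximum suggests a smaller contribution from dye loading, cell volume or hemoglobin quenching. Dividing by it still leaves the bags about 28% lower (0.65/0.90), so it probably isn't the main explanation. Subtract unstained background and match cell counts during loading. The tubes also contain leukocytes and platelets, which load much more brightly, so use medians and check your gate once with CD235a, CD45 and CD41.

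First ask the testing lab how the tubes were held, and look at your existing histograms. A shift of the whole peak fits metabolic stress or loading, whereas a bright tail suggests damaged or contaminating cells.

EDTA itself should barely change a fresh baseline, and either cold or citrate-phosphate-dextrose-adenine (CPDA) can hold it for about three days, but this varies between labs. To check, draw two or three volunteers into EDTA and CPDA, and measure fresh and after three days at 4°C or room temperature, with a fresh control and beads to link the days. If warm EDTA reproduces the high signal, you have your answer. If EDTA reads high even when fresh, the anticoagulant is contributing. You can also incubate your current pairs with glucose, adenine and inosine for one to two hours at 37°C before loading. A narrowing gap supports depletion, and an ATP assay would back that up.

For the project itself, use CPD whole blood sampled before leukoreduction and compare it with the finished unit on the day of processing. If you can't get that, take a dedicated CPDA tube at donation (plain citrate supplies no glucose), keep it at 4°C and run it within a few hours, or within the delay you've validated.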